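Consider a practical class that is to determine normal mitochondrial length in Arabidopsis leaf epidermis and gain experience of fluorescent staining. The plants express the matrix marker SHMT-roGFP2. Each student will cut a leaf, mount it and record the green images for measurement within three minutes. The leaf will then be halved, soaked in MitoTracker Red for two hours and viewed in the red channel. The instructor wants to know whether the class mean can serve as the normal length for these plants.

In judging a length measurement, ask what had happened to the tissue by the time the image was taken. Cut Arabidopsis leaves that have spent two hours in MitoTracker Red give longer mitochondrial measurements than unstained reporter leaves do. A mean drawn from such images is therefore a misleading baseline, however well the students agree with one another.

In this exercise, the images for measurement are recorded first. At that point the leaf has met no dye, has not been soaked, and has been off the plant for less than four minutes. Nothing done to it afterwards can change an image already saved. It makes no difference, then, which part of the staining procedure lengthens mitochondria.

The analysis is the ordinary one. Calibrate the pixel size, trace the long axis of each clearly resolved mitochondrion in the green images, and calculate a mean for each plant. Average these means and give the spread between plants. The class should report that result as the normal length under its growth conditions, and carry out the staining exercise as scheduled.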